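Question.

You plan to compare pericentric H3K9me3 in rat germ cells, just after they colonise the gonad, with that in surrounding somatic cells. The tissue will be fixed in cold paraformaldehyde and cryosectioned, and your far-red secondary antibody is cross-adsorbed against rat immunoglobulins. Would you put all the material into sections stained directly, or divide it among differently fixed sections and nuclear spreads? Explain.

Model answer. Background from endogenous rat antibodies is little concern, because the secondary is cross-adsorbed.

The weakness of the first option is that it judges two cell types through a single preparation. Processing can suppress a signal in one type alone, so the other cannot certify a negative result.

Mouse germ cells at the comparable stage, E11.5, can falsely appear to lose H3K9me3 after routine fixation while their neighbours stain normally, possibly through altered epitope availability. Rat cells may do likewise, and suggest an erasure that never happens.

I would therefore divide the material. In mouse, extra fixation preserves the signal, so I would choose it over antigen retrieval. I would post-fix some slides in 4% paraformaldehyde for 30 minutes at 37 °C, and others for ten minutes at room temperature, then image them identically. Stronger germ cell staining after the longer treatment would reveal fixation dependence. I would report loss only if those slides and spreads of fresh cells both showed it.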